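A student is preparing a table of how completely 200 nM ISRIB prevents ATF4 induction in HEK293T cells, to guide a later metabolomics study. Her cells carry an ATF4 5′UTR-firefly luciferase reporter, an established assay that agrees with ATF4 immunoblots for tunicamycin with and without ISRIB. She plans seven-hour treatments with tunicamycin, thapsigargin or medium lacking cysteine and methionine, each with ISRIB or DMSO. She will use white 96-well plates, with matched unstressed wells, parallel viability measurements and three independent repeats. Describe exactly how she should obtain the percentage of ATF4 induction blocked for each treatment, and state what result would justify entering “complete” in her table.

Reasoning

Does light track ATF4 in all three treatments? For tunicamycin, she has evidence that it does. Thapsigargin also acts through PERK, so I expect reasonable agreement. White plates limit light leakage, and viability measurements cover cell loss.

What changes without cysteine and methionine? The cells keep consuming their remaining supply for seven hours. They need both amino acids to build luciferase, so the treatment starves the readout itself. Endogenous ATF4 needs them too, but it is shorter and is also controlled through its own transcription and degradation. A 5′UTR reporter misses those controls. Light could therefore sit at baseline with ISRIB while ATF4 protein remains induced in viable cells. I consider that a substantial risk, though not a certainty. The tunicamycin validation can't exclude it.

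Would a second luciferase fix this? I doubt it, since its synthesis would also fall. I would use the reporter for the two drugs and an endogenous ATF4 immunoblot for starvation. She should blot all four matched conditions at seven hours, within the linear range and normalized to total protein.

How should she calculate the percentage? Within each repeat, subtract assay background and average technical replicates. Induction without ISRIB is stressed DMSO minus unstressed DMSO. Induction with ISRIB is stressed ISRIB minus unstressed ISRIB. Divide the second by the first, subtract that from one, and multiply by 100. Report the three values, their mean and confidence interval, and the assay used. If there is no clear induction with DMSO, enter “not determinable”.

What earns “complete”? I would fix a margin beforehand, such as at least 90 percent blocked in every repeat, with ATF4 back near its unstressed level. A nonsignificant difference from baseline is not enough. The reporter can meet that standard for tunicamycin and probably thapsigargin. For starvation, she should enter “complete” only if ATF4 protein itself meets it.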